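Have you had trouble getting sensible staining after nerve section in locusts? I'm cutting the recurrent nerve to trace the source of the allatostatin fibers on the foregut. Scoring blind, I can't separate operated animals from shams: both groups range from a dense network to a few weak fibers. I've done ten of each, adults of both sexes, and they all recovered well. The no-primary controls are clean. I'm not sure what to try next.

The shams are the clue: with that much variation in intact animals, you could miss even a substantial denervation. My first suspect is uneven staining of the foregut, so I'd pause the surgery until unoperated animals stain consistently. Clean no-primary controls don't tell you whether the primary reached the fibers.

1. Standardize the preparation. A full, thick crop fixes and stains unevenly. Starve overnight, open and rinse the gut, pin it flat at consistent stretch, and fix in fresh 4% paraformaldehyde overnight at 4°C. Peel off the cuticular lining if you can, and use 0.5% Triton with three days in primary, rocking. Always score the same region, since innervation varies along the gut.

2. Reduce variation between animals. Peptide content may change with feeding, age and reproductive state, so use one sex at a matched age, and process shams and operated animals together.

3. Consider a source that survives the cut. The ingluvial and hypocerebral ganglia, or peripheral neurons, could maintain the network, depending on where you cut. Leave the ganglia attached, look for stained somata, and confirm at dissection that the nerve ends are still apart.

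4. Allow enough time. Severed insect axons can retain peptide for many days, so if you waited a week or less, try two to three weeks. Watch for crop distension after the cut, which spreads the fibers out.

First, sort your existing scores by staining batch, sex and gut fullness, if recorded. Then stain six matched, unoperated animals together, with their frontal ganglia as positive controls. Bright ganglia with gut fibers visible mainly at cut edges suggest poor penetration, while weak staining in both suggests fixation or antibody trouble.

For finding the source, I'd also stain the nerve itself 24 to 48 hours after cutting, because peptide builds up on the side connected to the cell bodies. If that's ambiguous, backfill the foregut nerves with neurobiotin and double-label for allatostatin, which identifies candidate neurons without waiting for fibers to disappear.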